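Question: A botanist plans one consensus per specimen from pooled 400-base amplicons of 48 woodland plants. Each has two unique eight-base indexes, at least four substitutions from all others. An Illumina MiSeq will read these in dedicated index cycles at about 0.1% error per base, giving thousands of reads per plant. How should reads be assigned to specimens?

Model answer: Accepting imperfect labels risks merging sources. The rule that k errors are tolerable when 2k + 1 does not exceed the spacing fails if labels are mislocated, shifted by indels or too heavily corrupted. Noisy Nanopore reads permit all three, which probably explains why loose matching can multiply their consensus error about tenfold.

Here the assumptions hold. Dedicated cycles fix each index's position, indels are rare, and with one mismatch allowed, a wrong match needs at least three particular substitutions in each index. At this error rate that is negligible. Use standard demultiplexing with one mismatch per index, and call each consensus as usual.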